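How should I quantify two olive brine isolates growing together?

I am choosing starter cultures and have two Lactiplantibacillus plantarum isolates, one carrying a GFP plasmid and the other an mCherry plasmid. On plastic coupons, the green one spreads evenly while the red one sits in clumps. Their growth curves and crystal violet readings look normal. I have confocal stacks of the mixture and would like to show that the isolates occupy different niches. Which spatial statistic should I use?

No statistic can separate isolate from plasmid in those stacks, because each isolate has only one color. In Streptococcus mutans, an mCherry construct can clump one clinical isolate without changing another. Growth curves and crystal violet would miss this, since the same amount of biofilm can be arranged very differently.

Make the two missing strains, so that each isolate exists in both colors. Grow all four separately, plus both untagged parents, in three independent runs. Apply one spectrally separate counterstain and take at least five stacks per sample. Compare lawn or clump form, coverage, clump size and thickness, and discard any strain that consistently differs from its parent beyond replicate variation.

Mix only strains that pass, 1:1 at the same total inoculum, and compare each with itself grown alone. If all four pass, run both color assignments and see whether the clumps follow the isolate. Then measure height, volume per area and overlap.

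Evidence for this artifact is sparse, so your clumps may be real. The untagged parent will help you decide.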